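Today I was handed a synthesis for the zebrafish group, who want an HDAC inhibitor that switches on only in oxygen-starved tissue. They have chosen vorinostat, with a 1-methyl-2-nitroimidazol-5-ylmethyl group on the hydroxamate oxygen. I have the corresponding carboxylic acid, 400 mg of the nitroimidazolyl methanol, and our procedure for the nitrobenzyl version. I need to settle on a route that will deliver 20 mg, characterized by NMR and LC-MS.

My instinct is to copy the nitrobenzyl procedure and couple an alkoxyamine to the acid. But O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine is unstable, so that could waste my alcohol. I will make vorinostat first and attach the mask afterward.

I will convert the alcohol to its chloride, a potent alkylator. On a small scale, I will deprotonate the hydroxamic acid with NaH in dry DMF at −5 °C for 20 minutes, add the chloride, and stir for 18 hours at room temperature, never heating. Protected substrates can give 70–85% O-alkylation, but my anilide needs its own pilot.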